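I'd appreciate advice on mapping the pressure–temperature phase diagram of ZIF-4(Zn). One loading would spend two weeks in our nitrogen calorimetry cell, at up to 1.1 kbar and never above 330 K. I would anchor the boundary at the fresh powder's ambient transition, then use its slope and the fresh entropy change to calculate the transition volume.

That boundary would join two materials. Such runs lastingly raise the transition about 50 K, remove most of its signal and produce an inactive dense polymorph, even below 330 K. The shift could reflect nitrogen held in the pores or pressure damage.

Run wide ambient calorimetry and room-temperature diffraction before and afterwards. Fit only pressurized points, as even the recovered ambient point falls low. Calculate ΔV = (ΔS/f)(dT/dp) from the exposed entropy change and the active fraction f from diffraction; uncounted inactive material makes its magnitude a lower bound. Label the diagram as nitrogen-exposed powder and plot the fresh point separately.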